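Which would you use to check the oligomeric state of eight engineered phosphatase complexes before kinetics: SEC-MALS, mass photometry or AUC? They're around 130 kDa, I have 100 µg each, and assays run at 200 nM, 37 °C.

I'd use mass photometry. It suits 130 kDa, takes minutes per sample and needs under a microgram.

Equilibrate each complex at 200 nM and 37 °C in filtered assay buffer without BSA or detergent, then dilute to 10 to 20 nM and record immediately for 60 seconds. Run triplicates, a buffer blank and a mass calibrant.

Dilution can separate weak complexes, so if you see subunits, repeat after mild crosslinking at 200 nM. For ambiguous cases, sedimentation velocity AUC at 230 nm can approach your assay concentration. SEC-MALS is better for concentrated stocks, but could consume most of each sample.

If a construct dissociates under assay conditions, report even normal rates as those of a mixture, since released wild-type subunits might mask a defect.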